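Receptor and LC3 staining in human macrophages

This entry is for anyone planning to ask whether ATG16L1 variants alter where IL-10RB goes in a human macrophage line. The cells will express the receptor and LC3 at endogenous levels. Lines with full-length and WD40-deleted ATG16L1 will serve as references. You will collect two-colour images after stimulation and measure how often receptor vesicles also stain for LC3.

In engineered mouse fibroblasts, IL-10 alone gives barely any IL-10RB/LC3 overlap, whereas bafilomycin A1 pretreatment gives substantial overlap that falls without the WD40 domain. That benefit has not been established in macrophages, so choose the treatment with a pilot.

1. Give each reference line IL-10 alone, bafilomycin alone, or both. Testing ligand only could miss a usable difference.
2. For the combination, start with 75–100 nM bafilomycin for one to two hours, then add 50 ng/ml IL-10 for 30 minutes without washing. These settings may need adjustment.
3. Record each cell's LC3-positive fraction of receptor vesicles and its total count, because genotype may also affect vesicle number. Shift one channel to estimate chance.
4. Inspect the drug-only cells. If they have as many double-positive vesicles as the combination, do not credit the overlap to IL-10.
5. Choose the condition. If ligand alone separates the references, omit the drug. If nothing does, postpone the variants. If only the combination does, use it for every line and report "overlap under bafilomycin".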